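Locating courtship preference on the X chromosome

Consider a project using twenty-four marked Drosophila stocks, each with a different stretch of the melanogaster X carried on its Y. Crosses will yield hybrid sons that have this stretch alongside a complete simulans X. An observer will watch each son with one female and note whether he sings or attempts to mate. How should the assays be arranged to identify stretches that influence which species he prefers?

Each courtship score arises from both a male's general readiness to court and his response to the particular female. These hybrids can reject melanogaster females even when their preference has shifted, so pure-species targets can leave the shift invisible. Some do court F1 females, and an occasional line favors them over simulans. Intermediate cues in the F1 are one possible explanation, and differences between melanogaster source strains are another.

Begin with F1 females from melanogaster LHM × simulans Lhr. Pilot several carrier lines and duplication-free males with LHM, F1 and simulans females on shared days. Retain LHM if it is courted appreciably, and extend the pilot if neither LHM nor F1 is courted. If only LHM is shunned, adopt F1 and simulans targets, checking that hybrids with the whole melanogaster X favor F1 while duplication-free hybrids favor simulans.

For each line, compare the fractions courting the two targets, for example by Fisher's exact test with Holm correction. Duplication-free males are a misleading baseline, because carriers average under half their courtship of simulans females. Take lines that significantly favor F1 forward for confirmation with independent, overlapping duplications.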